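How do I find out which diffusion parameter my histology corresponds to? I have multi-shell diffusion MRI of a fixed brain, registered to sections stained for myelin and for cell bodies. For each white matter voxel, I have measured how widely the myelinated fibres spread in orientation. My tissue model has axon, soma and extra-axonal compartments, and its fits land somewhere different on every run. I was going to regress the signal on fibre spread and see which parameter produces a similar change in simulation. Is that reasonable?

**Best answer**

Matching changes is a good idea, but put myelin density in the same regression. Dispersed white matter tends to hold less myelin, so a slope on spread alone includes a density effect. Spreading axons and removing axons lower anisotropy similarly, and differ mainly in that removal shifts the spherical mean. A small shift borrowed from density can therefore give you a confident verdict that extra-axonal space is replacing axons.

1. Calculate stained area fraction and structure tensor dispersion for both stains, and look at their correlations.
2. Reduce every shell to its l=0 (mean) and l=2 (anisotropy) rotational invariants.
3. Fit Y = Xβ with an intercept and **all four centred metrics at once**. This step matters most. The intercept gives your baseline signal.
4. For each metric, form Δy = βδ, with δ its 0.1th to 99.9th percentile range. Bootstrap voxels to get the covariance C of Δy.
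5. Sample about 20,000 parameter sets from priors for fixed tissue. Nudge each parameter, moving fractions in opposing pairs to keep their sum at one. Learn the signal derivative's mean μ and covariance Σ as functions of baseline.
6. At your baseline, score each candidate with Δy ~ N(aμ, a²Σ + C). Integrate over positive and negative change sizes a, then normalise across candidates.

Now rerun with each metric alone. If the winner changes, the metrics share variance. Also plot measured against predicted patterns and calculate their chi-squared distance. Pure dispersion should leave every shell's mean essentially flat. The best of several bad candidates can still score nearly 100%, so call a mismatch unexplained.

The approach has had little validation, which makes those checks worth doing. It tests one parameter or fraction swap at a time, and it cannot adjust for things you did not stain, such as unmyelinated axons.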